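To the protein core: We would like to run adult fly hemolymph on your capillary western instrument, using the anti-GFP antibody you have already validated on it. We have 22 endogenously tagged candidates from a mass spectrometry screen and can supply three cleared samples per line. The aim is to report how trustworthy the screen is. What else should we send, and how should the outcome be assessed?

Reply: People usually ask whether their antibody will work in capillaries, but this one is already validated. What needs planning is the use of one imperfect method to audit another. Disagreements tend to be blamed on the first method even when the second is at fault. A missing peak would count against your screen, although the protein might circulate without its tag or be poorly secreted as a fusion.

Those are among the probable reasons that conventional blots of larval hemolymph can miss half or more of true circulating proteins. We can't assume the same figure for adults on our instrument, so let's measure it.

Please send at least five lines with comparable endogenous tags on known adult hemolymph proteins. Match the candidates' range of size, processing and protein abundance, since transcript counts may not predict visibility. Include untagged and intracellular GFP flies, and prepare everything identically. We will apply one peak-calling rule and report the fraction of known proteins detected, with a 95% Wilson interval. Assess the screen by comparing its confirmations with 22 times that fraction, and list candidates without peaks as inconclusive.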